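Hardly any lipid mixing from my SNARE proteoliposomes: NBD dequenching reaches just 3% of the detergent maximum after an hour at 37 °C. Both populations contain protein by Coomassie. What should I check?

Assuming neuronal SNAREs, the likeliest cause is syntaxin and SNAP-25 trapped in inactive 2:1 complexes. Preincubate the t-SNARE vesicles with about 10 µM synaptobrevin C-terminal peptide (residues 57 to 92). A large boost supports this, and the fix is excess SNAP-25 or the ΔN acceptor complex.

Next, float both populations, because Coomassie also counts unincorporated protein, and check orientation with trypsin. Aim for about one synaptobrevin per 200 lipids and one t-SNARE per 400.

Then check the assay. Use 85:15 POPC/DOPS, 1.5 mol% each of NBD-PE and rhodamine-PE in the donors, and four to nine times more unlabelled vesicles. Read immediately, as early fusion can vanish into your baseline.

Include a control blocked with soluble synaptobrevin. If that also gives 3%, your signal is background.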